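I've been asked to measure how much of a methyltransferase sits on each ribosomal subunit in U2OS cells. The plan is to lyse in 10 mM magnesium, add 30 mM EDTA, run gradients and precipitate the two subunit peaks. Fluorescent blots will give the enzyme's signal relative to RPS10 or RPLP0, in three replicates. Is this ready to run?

The obvious worry is incomplete dissociation, but a threefold excess of EDTA over magnesium should take care of that.

I'm less comfortable that my denominators pass through a disruptive step. Anything that breaks a large assembly can break its lesser contacts too, and separation then makes the departed parts look as if they never belonged. Cross-linked complexes can do this on native gels, splitting although intact in solution, possibly because the reagent has weakened an interface.

Here, magnesium removal slackens the rRNA and the gradient leaves released proteins behind. Shrunken denominators would inflate my ratios unequally, and the enzyme might itself fall off.

So it isn't ready. This dose appears to strip virtually all RPS10 from human small subunits, and some RPLP0 from large ones. I'll locate and quantify the subunits by 18S and 28S rRNA, and use those as denominators. I'll add an untreated gradient and blot every fraction, expecting RPS10 at the top after EDTA. If the enzyme moves there too, I won't take that as evidence against subunit binding.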